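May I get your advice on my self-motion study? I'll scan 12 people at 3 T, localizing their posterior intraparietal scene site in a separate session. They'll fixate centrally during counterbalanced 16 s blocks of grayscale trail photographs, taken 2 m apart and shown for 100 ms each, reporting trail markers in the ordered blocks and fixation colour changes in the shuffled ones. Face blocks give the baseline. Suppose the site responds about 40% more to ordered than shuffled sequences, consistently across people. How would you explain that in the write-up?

I'm tempted to read this as sensitivity to self-motion, since ordered photographs imply travel along a trail and shuffled ones don't. But if that conclusion proved wrong despite good localization, counterbalancing and fixation, where would I look? I'd look at the instructions, because the task changes whenever the order does.

In ordered blocks, people search the scenes for trail markers, spreading attention across the photographs and selecting objects in them. In shuffled blocks, they watch the fixation point and can ignore the scenes. Posterior intraparietal cortex is strongly engaged by spatial attention and visual search, and attending to scenes also boosts scene-selective responses. Could that give 40%? I think it easily could, since attention effects in higher visual and parietal areas are often that large. It would also be consistent across people, because everyone gets the same instructions. The face baseline can't remove this difference, and the separate localizer only tells me where to measure.

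I also wonder about small eye movements towards the markers. At 100 ms per image there is little time to target one, although a coherent sequence could invite anticipatory shifts. That seems a smaller contribution, and eye tracking would check it, but perfect fixation would still leave covert attention unequal.

So I wouldn't explain the 40% as self-motion coding. I'd write that the site responded more during marker search in ordered sequences than during fixation monitoring in shuffled ones, and that order and task cannot be separated. Attention probably contributes substantially and could account for all of it. Since you haven't scanned yet, I'd use the same fixation colour task in every block, with matched target rates and the same photographs in both orders. Better still, I'd cross both tasks with both orders. An ordered advantage within the same task would support sensitivity to coherent visual progression, consistent with self-motion.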